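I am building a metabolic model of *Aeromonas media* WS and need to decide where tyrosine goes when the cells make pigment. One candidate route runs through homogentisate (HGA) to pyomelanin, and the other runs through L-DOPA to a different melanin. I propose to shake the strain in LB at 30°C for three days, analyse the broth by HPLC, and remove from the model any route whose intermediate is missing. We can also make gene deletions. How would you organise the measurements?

The usual approach is to analyse the finished culture, but here that would make you remove the correct route. When WS is shaken in LB at 30°C, HGA is highest at about one day and cannot be detected at two, while the broth goes on darkening until the third. You could also find L-DOPA and be drawn to the other route, even though it turns up in unpigmented *Aeromonas* cultures as well. Every later prediction about pigment would inherit the error.

1. Withdraw broth 24 h after inoculation, about when it first shows colour. This matters more than anything else below, because the signal is weak 12 h earlier or later.
2. Spin at 16,000 × g for 10 min. Set aside a portion of supernatant and spike it with HGA to check recovery.
3. To both portions, add 100 µL of glacial acetic acid per mL. Spin again and store them at −20°C straight away.
4. Thaw, dilute threefold in 10 mM acetic acid, and pass through a 0.45 µm filter.
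5. Inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm). Run 90% 10 mM acetic acid and 10% methanol at 1 mL/min, detecting at 290 nm.
6. Compare the peak with an HGA standard and the spiked portion. If you have negative-ion mass spectrometry, confirm it at m/z 167.
7. Delete *hppD*, which encodes the enzyme that forms HGA, and then restore it. In WS, the deletion abolishes HGA and colour, and restoration recovers both. Test all three strains for HGA at 24 h.
8. Leave the flasks shaking until day three and measure final pigment at 400 nm.

The 24 h concentration shows what is present at that moment, so do not enter it as total HGA production. Choose the model's pigment route from the early sample and the genetic test together.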